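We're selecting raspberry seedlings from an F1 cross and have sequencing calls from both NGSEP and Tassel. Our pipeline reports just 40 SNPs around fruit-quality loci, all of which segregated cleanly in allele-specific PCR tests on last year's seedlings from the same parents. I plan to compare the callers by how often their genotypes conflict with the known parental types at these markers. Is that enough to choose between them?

Comparing errors at shared, segregating markers has a blind spot during SNP discovery, because it misses false variants created by heterozygote overcalling at monomorphic sites. Your pipeline reports only 40 sites independently shown to segregate in this cross, so that blind spot does not arise.

Go ahead with your plan. Try several genotype quality cutoffs for each program, and favour the one with fewer parental conflicts at a similar call rate. Check segregation ratios as usual, too, since a genotype can be compatible with both parents and still be wrong.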